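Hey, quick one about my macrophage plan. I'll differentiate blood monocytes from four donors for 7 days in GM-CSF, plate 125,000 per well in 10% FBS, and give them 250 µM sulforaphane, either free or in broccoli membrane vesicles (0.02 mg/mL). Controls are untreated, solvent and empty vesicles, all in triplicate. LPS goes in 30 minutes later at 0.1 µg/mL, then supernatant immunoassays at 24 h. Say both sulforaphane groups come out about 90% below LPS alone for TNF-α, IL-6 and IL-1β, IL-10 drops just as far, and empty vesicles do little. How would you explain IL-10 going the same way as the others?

The likeliest explanation is that the sulforaphane has killed most of the macrophages. Dead cells stop making IL-10 just as they stop making TNF-α.

Your dose is what makes me think so. Sulforaphane usually dampens LPS responses at roughly 5–20 µM, and toxicity tends to appear in the tens of micromolar. At 250 µM for 24 hours, an electrophile like this will deplete glutathione, modify protein thiols and damage mitochondria, and 10% serum won't absorb enough to protect the cells. It also goes in before the LPS, so they will be failing just as cytokine production should be starting. The quiet empty vesicles largely clear the carrier, but tell you nothing about the cargo's toxicity.

IL-10 can fall in healthy cells, since its induction by LPS shares signalling with the other three, so the direction alone wouldn't worry me. But a uniform 90% drop at this dose is just what cell loss would produce, and you couldn't call it anti-inflammatory regulation.

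I'd run both formulations at about 1, 2.5, 5, 10 and 25 µM, keeping 250 µM for comparison. After collecting the supernatants, do a live/dead stain and cell count on those same wells, with LPS present. Then interpret cytokines only at doses where survival matches LPS alone. If IL-10 still falls there, you have a signalling effect worth following up.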